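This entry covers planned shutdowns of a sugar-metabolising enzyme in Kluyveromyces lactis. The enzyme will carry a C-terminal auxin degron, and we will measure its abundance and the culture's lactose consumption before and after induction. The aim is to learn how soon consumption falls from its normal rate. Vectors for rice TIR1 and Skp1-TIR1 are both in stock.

1. Build tagged strains with each receptor. With C-terminally tagged GFP in S. cerevisiae, the fusion is slower but avoids plain TIR1's roughly 30% loss without auxin. That ranking is not established for this enzyme or species.
2. Measure both beside untagged and tagged, receptor-free strains before induction, because this separates tag effects from leak. Change a harmful tag first.
3. Add auxin to all four and follow abundance, since depletion speed limits what you can time.
4. Choose plain TIR1 unless it leaks too much. In that case, choose the fusion if it preserves the enzyme and removes it soon enough.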